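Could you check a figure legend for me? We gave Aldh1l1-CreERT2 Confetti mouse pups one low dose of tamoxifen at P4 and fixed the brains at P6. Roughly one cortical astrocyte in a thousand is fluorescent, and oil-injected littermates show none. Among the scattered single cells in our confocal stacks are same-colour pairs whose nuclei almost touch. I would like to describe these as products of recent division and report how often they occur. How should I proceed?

Your description is sound. Touching sisters mislead when the lineage label is much older than the period of interest, as when embryos are electroporated and examined at weaning. Astrocytes separate less as the cortex matures, so such pairs may have sat together since a division long ago.

Your label, however, was switched on at most two days before fixation. Sisters that inherited it from one mother must have been born within those two days. An older pair would need two independent recombinations giving the same colour, which is very unlikely at your labelling density, and your oil controls show no earlier leak.

Go ahead with the ordinary count. Measure distances between nuclear centres in three dimensions, and score same-colour cells closer than one mean nuclear diameter as a pair. For each pup, calculate 100 × cells in pairs / labelled astrocytes scored, then summarise across pups. The legend can say that these pairs arose between P4 and P6. If you also want all the labelled cells that divided, include sisters that have already moved apart.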